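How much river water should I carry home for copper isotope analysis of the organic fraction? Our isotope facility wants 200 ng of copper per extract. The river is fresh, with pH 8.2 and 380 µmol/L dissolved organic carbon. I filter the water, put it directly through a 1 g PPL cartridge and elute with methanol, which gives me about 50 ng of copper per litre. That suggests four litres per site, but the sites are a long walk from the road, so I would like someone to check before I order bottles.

You may need only about half that if you bring the filtrate to a measured pH of 2 with trace-metal-grade HCl before loading. Your estimate assumes extraction at pH 8.2, where most ligands are ionised and carry their copper into the waste.

The gain in metal equals the gain in retained carbon multiplied by the change in metal per carbon. Acid gives roughly four times the carbon with half the copper per carbon, so expect about 100 ng per litre. Two litres would just meet your target, and 2.5 litres gives some margin while staying under about 1 mmol carbon per gram. Four litres would exceed that limit.

Condition with methanol and then 0.01 M HCl, load slowly, rinse with two cartridge volumes of that acid, dry under nitrogen and elute with at least 5 mL methanol.

The doubling is known from few waters, so try replicates at both pH values, with blanks, before ordering. Acid can also redistribute copper, so your isotope values will describe the fraction extractable by PPL at pH 2, which may differ from the native complexes.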